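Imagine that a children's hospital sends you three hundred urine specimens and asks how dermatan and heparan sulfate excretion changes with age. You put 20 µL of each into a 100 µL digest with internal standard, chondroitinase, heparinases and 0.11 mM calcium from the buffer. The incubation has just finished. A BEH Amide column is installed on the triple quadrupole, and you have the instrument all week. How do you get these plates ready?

Many of you will say that heat stops the enzymes, so nothing needs adding. But think about the column. Calcium survives heating and passes through an ultrafilter, and such digests can quickly spoil BEH Amide separation. Isomers then merge, and your concentrations may read high. We add EDTA to protect that separation.

Give every specimen, calibrator and blank 2.5 mM EDTA, but only after digestion, because the enzymes use calcium. Multiply the digest volume by 2.5 and divide by the stock's millimolar concentration less 2.5. Here, that means 5.3 µL of 50 mM stock.

Is that enough? Urine with 5 mM calcium, diluted fivefold, contributes 1 mM, making 1.11 mM with the buffer. Count magnesium too, and keep EDTA above the sum.

Now seal the plates, heat them at 95 °C for ten minutes, and centrifuge at about 3,400 × g for five. Repeat that spin to pass the supernatant through 30 kDa regenerated cellulose. Insist on that material, because polyethersulfone and polypropylene plates can shed PEG-like polymers. Finally, combine equal volumes of filtrate and acetonitrile in glass inserts.

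Two jobs belong earlier in the week. Rinse a filter with water and acetonitrile and look for peaks 44 Da apart. Also inject processed, pooled urine until a new column settles, which may take dozens of injections with a fast gradient.

I should tell you that the protection rests on one laboratory's experience, with calcium only the presumed cause and the dose unoptimized. It is not established for other columns or calcium-free digests, and urine needs its own validation. So watch retention, peak width and isomer resolution in a pooled control all week. If you fear suppression, compare signals with and without EDTA on a spare column. Should the loss be large, divert the EDTA to waste or use a smaller excess.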